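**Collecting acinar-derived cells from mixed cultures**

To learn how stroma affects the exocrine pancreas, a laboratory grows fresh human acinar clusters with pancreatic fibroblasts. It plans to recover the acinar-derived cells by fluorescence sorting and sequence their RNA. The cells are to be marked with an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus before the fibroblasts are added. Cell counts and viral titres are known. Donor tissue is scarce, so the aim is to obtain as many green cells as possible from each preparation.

Yield depends heavily on the temperature and length of virus exposure, and the combination to use is a whole night at 4°C. A cell becomes sortable only if its amylase promoter is still active once the Cre vector arrives. In a warm incubator that activity drops quickly as the cell takes on duct-like features. Refrigeration postpones the change without preventing adenoviral transduction. A three-hour chill is no substitute and can mark fewer cells than three warm hours.

1. Rinse the clusters twice with PBS on the day they are isolated, allowing five minutes for settling each time. They can remain intact.
2. Take them up in chilled, serum-free Advanced RPMI containing antibiotics.
3. Supply 100 infectious units of each vector per cell. Two million cells need 20 µL of a stock containing 10¹⁰ infectious units per mL.
4. Keep the suspension at 4–8°C until the next morning.
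5. Rinse off free virus, and add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells.
6. Plate with the fibroblasts at 37°C and replace the medium on alternate days.
7. After about five warm days, measure the green fraction, then dissociate and sort.

Plan on marking around a quarter of the exocrine cells, before sorting losses. That estimate rests on little evidence and is unconfirmed in co-culture, so first divide one donor's tissue between cold and warm overnight exposures. Use cells given only the reporter to reveal leakiness, and a constitutive GFP adenovirus to assess delivery. Verify early that the label is confined to acinar cells, since amylase still disappears after warming.

Chilling can itself alter gene expression. Several cold days can raise NGN3 transcripts severalfold and damage residual islets, so all samples compared by sequencing should have the same cold exposure.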